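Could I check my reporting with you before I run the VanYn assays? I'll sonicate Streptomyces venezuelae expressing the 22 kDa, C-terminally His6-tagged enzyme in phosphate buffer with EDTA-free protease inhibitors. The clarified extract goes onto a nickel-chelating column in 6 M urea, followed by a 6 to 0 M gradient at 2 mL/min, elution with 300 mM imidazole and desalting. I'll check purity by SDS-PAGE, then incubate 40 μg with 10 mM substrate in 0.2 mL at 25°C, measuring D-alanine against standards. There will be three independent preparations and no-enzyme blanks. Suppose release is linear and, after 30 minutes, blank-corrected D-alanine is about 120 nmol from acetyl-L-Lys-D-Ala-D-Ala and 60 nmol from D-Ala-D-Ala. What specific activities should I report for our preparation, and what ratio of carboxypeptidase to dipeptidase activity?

The assay counts free D-alanine, so let's start with what each cleavage gives. The tripeptide releases one D-alanine, whereas splitting D-Ala-D-Ala releases two. Your 120 and 60 nmol therefore represent 120 and 30 nmol of substrate cleaved. Each reaction starts with 2,000 nmol, so that's only 6% and 1.5% consumed, which fits linear release.

I do wonder whether everything refolds after 6 M urea. But you're reporting activity per milligram of this preparation, and any inactive protein is properly part of that figure. It would also lower both rates equally, leaving the ratio alone. It would matter for a turnover number of the native enzyme, which you aren't claiming.

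Dividing by 30 minutes and 0.040 mg, I get **100 nmol/min/mg for the carboxypeptidase** and **25 nmol/min/mg for the dipeptidase**, the latter equivalent to 50 nmol D-alanine/min/mg. The ratio is **4:1 by substrate cleaved**, or 2:1 by D-alanine released. Report the cleavage values as means with standard deviations across your three preparations, specifying on-column-refolded VanYn-His6, 10 mM substrate and 25°C.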